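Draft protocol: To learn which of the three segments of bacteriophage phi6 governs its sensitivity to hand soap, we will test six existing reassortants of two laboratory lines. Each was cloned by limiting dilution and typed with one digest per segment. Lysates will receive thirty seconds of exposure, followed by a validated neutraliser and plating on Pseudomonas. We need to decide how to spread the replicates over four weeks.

Comments: Continued killing on the plates would be the obvious fear, but your validated neutraliser covers that. The schedule depends more on the assumption that each lysate is a single genotype. Dilution only makes a lone founder likely, and a sparse marker test can overlook its companions.

In influenza, reassortants cloned and typed like this can contain both parental versions of a segment at levels that ordinary sequencing reveals, probably through seeding by several particles. They often have additional mutations as well. For phi6 this is a suspicion, but survival assays would be vulnerable: a tolerant fifth in an otherwise very sensitive lysate puts survival only about 0.7 log below the tolerant parent. You could credit tolerance to the wrong segment. I would allocate the weeks as follows.

1. In the first, sequence all three segments from the working lysates and both parents, checking raw traces for paired alleles and new changes.
2. In the second, plaque-purify each reassortant again and genotype several subclones.
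3. In the last two, run the soap test on those subclones, treating disagreement between siblings as a sign of a mixed source.
4. Assign a segment only if sensitivity follows it across verified clones of independent origin.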